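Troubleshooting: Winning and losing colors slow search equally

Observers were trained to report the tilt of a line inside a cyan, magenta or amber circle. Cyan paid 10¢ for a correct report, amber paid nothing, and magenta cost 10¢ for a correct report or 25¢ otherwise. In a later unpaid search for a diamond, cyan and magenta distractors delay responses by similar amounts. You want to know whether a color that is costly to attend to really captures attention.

Train new observers with the loss placed on correct reports, and with errors and timeouts scored as zero for all colors. This matters more than any other adjustment. A color's incentive is its expected payoff when reported correctly minus its expected payoff when missed. Magenta currently offers −10 − (−25) = +15¢, so its capture may come from relative reward.

1. **Reset the payments.** Correct magenta reports yield −10¢ on 80% of occasions and +10¢ on 20%. Swap those percentages for cyan and keep amber at zero. The incentives become −6¢, +6¢ and zero.

2. **Set up the session.** Use a $10 opening balance, 600 trials and an 800 ms limit. Counterbalance color roles, and disclose only that the balance can rise or fall. Observers generally go on answering loss trials, with accuracy roughly five to ten points below gain trials.

3. **Equalize correct reports.** Fewer successful selections could weaken capture by themselves. Before each trial, pick the color with the smallest correct count, choosing randomly among ties. Expect about a fifth more loss trials than gain trials, and little net profit. Pilot the time limit, examining accuracy and timeouts by color and block.

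4. **Repeat the diamond search.** Include gain, loss, neutral and no-trained-color conditions. Neutral is the baseline, because any former target can distract. Verify gain capture, compare gain directly against loss, and evaluate loss against neutral with a Bayes factor. Gain effects are around 10 to 20 ms, so 45 observers is marginal.

5. **Look for withheld responses.** Ask why money came and went, and classify any reference to color as awareness. About half will qualify. Test awareness by distractor condition, since deliberate withholding predicts loss capture, especially in aware observers. The absence of both capture and an interaction counts against withholding without eliminating it.

Loss capture may disappear, but attributing that to the schedule rests on indirect evidence. Randomize observers between schedules to check. A null result also settles nothing about suppression or stronger punishers such as shock.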